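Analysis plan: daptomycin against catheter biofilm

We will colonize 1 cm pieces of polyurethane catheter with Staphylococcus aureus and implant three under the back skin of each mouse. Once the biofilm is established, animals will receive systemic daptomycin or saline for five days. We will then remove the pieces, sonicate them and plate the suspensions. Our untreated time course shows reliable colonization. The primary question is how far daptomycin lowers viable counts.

All pieces will be split lengthwise before inoculation and implanted with the opened lumen facing down against the tissue. Intact tubes carry no flow and become plugged with tissue and immune cells, probably limiting drug entry. Sonication would recover the sheltered bacteria, so daptomycin could appear inactive even if it works.

We will average log10 CFU within each mouse and report the saline mean minus the daptomycin mean as activity against tissue-exposed biofilm. Because evidence on the size of the shielding effect is limited, our pilot will include both intact and split pieces.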